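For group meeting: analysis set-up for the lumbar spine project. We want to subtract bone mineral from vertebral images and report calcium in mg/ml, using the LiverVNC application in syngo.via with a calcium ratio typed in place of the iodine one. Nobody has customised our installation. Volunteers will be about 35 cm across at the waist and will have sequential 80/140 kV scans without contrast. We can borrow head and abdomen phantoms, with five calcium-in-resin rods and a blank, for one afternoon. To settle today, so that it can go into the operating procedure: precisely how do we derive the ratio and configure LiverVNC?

The ratio describes how added mineral moves a voxel in the plane of 80 kV against 140 kV attenuation. Resin has its own attenuation, so dividing one rod's two CT numbers would be wrong, but a slope across the rods and blank removes that offset. Beam hardening changes the slope with body size, which favours the abdomen phantom for a 35 cm waist. Motion between scans should be modest in the lumbar spine, and there is no contrast agent to confuse with calcium.

The less secure step is whether the software uses the typed number unchanged. LiverVNC was built for iodine and includes an iodine beam hardening correction that accounts for patient size. On an uncustomised installation, it is probably enabled. A ratio measured at abdominal size already includes that hardening, so it could be corrected a second time, using the wrong material's behaviour. The images could look plausible while the subtraction was biased. This is a likely risk, though its size on this software version is uncertain. The concentration readout is also scaled for iodine, and changing the ratio does not turn it into calcium.

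The procedure should therefore be to scan all five rods and the blank near the vertebral position in the abdomen phantom, as close to 35 cm as possible, with the volunteer protocol and kernel. Regress mean HU at 80 kV on mean HU at 140 kV with a free intercept. Enter that slope in a separately saved LiverVNC configuration with iodine beam hardening correction switched off, asking Siemens if the option is hidden. Obtain mg/ml by regressing the resulting overlay HU on certified calcium concentration, converting if the rods are specified as hydroxyapatite.

Before returning the phantoms, process the scans through that exact configuration. The subtracted rods should match the blank, apart from small effects of displaced resin, and a substantial trend with concentration means the settings are not ready.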